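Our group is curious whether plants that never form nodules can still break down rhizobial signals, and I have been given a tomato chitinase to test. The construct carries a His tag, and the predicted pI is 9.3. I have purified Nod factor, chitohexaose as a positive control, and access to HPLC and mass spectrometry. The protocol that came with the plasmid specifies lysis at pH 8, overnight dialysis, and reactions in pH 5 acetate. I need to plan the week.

A chitinase can pass its chitin control and still give a falsely blank Nod factor trace after conventional purification and an acidic assay. With the supplied protocol, I could mistake an effect of handling for a fact about tomato.

I will therefore lyse cold and elute at pH 7.5, comfortably below the pI. Glycerol must be ready beside the column, so that an equal volume goes in without delay, followed by 500 mM sodium acetate, pH 4.0, to give pH 7.0. I can work out that amount on protein-free elution buffer the day before. There will be no overnight dialysis, as diluting a concentrated stock to 0.25 µg/mL leaves little imidazole.

The fresh protein gets 12 hours at 37 °C with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, plus 0.5% DMSO and 10 µg/mL BSA. I will compare butanol extracts with an empty-vector control and verify product masses.

Conditions that suit one enzyme may not transfer to mine, so I am reserving substrate to try pH 5, 6 and 7 side by side.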